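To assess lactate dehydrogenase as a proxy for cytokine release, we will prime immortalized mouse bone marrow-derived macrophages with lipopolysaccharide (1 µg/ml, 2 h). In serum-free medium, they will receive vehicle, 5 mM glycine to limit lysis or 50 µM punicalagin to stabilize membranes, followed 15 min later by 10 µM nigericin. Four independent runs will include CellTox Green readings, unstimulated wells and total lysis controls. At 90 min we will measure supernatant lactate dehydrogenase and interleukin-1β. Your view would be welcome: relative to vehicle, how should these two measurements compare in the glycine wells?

The two proteins leave a pyroptotic macrophage by different routes. Nigericin activates NLRP3 and caspase-1, which processes both interleukin-1β and gasdermin D. Mature interleukin-1β, at about 17 kDa, passes through gasdermin pores. Lactate dehydrogenase, a tetramer of about 140 kDa, mostly requires the subsequent membrane rupture driven by NINJ1. Glycine suppresses that rupture while leaving the pores open.

One possible complication is that the additives inhibit inflammasome activation itself, so that a fall in cytokine is wrongly attributed to membrane protection. To change the comparison, glycine would have to block a substantial share of caspase-1 activation. At 5 mM it acts downstream and does not appreciably prevent potassium efflux or cytokine processing, so this is unlikely. Upstream effects deserve more thought for punicalagin, a reactive polyphenol, but it is in separate wells and cannot affect glycine versus vehicle.

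Protection could also be incomplete by 90 minutes. However, glycine remains present throughout and normally protects over this period. Some residual lysis would narrow the difference without removing it.

Relative to vehicle, the glycine wells should therefore show markedly less lactate dehydrogenase, probably approaching the unstimulated level, while interleukin-1β remains similar or falls only modestly. CellTox Green should still enter through the pores, showing that the cells are permeabilized despite being protected from rupture. Lactate dehydrogenase thus reports lysis and will understate cytokine release in these wells.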